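Chemists heat amino esters with base and a linking reagent to join them through a sulfamide. They may get a mixture of stereoisomers from pure ingredients, probably because the base also plucks protons from the stereocentres.

Plant biologists use PCR to distinguish spliced from unspliced bZIP60 messenger RNA. They can see both sizes when only unspliced template exists, probably because a double hairpin is miscopied. The mechanisms differ, but each method adds to the variety it finds.

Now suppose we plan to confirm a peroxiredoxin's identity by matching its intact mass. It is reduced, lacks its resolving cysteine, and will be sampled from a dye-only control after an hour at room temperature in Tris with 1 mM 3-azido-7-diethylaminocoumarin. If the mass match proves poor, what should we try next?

Notice that our sample meets a reagent before it meets the detector. Susceptible molecules can change in that interval. Think of the azide as the base, and the catalytic thiol as the stereocentre or hairpin. The parent would read low, and we might discard a correct preparation.

So reassign before you repurify. Millimolar azidocoumarin can modify this thiol within an hour, without copper or alkyne. Look at +230.27 Da for the sulfenamide, azide minus N₂, and at −32.06 Da for sulfur loss. Vehicle-only protein should show neither. Then soften the ion source. Sulfur loss has no settled explanation, but if that peak falls as the adduct rises, fragmentation is likely.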